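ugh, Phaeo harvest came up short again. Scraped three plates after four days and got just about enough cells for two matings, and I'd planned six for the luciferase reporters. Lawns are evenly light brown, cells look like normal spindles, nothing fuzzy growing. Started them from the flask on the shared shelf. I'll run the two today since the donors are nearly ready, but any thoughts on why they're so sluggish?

My bet is the starter. Even lawns of normal spindles sound like healthy cells that began too sparse or spent a day or two lagging, and shared flasks are often well into stationary phase. Count that flask and ask when it was last split. Next time, use your own exponential culture, concentrate it to 10⁸ cells/mL and spread 250 µL per plate.

If your lawns are on plain ½×L1, add 5% LB, as in mating plates. It can roughly double the harvest and improve mating too. LB also feeds bacteria, so check under the microscope that they stay scarce.

If the starter was fresh and you seeded that heavily, check the light, then the plates. Keep them unstacked at 18 to 20°C under roughly 60 to 100 µmol photons/m²/s. Thin or dry agar slows growth, and pale lawns can mean too little nitrate, so pour fresh, deep plates. To separate the causes, spread equal numbers from the shared flask and a fresh culture on both your current plates and new ones with full L1 nutrients. If all lag, try another agar.

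Today, keep the usual 10⁸ cells per mating and pick the two reporters you need most. If the donors get ahead of you, dilute them with warm medium to catch them at an OD600 of 0.8 to 1.0.

Start that new flask today too. At your present yield, the remaining four matings need six plates, so spread eight, and allow a fifth day if they're still pale.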